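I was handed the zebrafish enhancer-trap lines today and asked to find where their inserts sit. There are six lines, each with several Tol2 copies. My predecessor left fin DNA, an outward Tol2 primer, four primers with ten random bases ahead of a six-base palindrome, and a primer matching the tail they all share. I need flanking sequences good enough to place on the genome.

My instinct is to order nested primers, since this repetitive genome offers endless places for the random primers to face each other. But that counts opportunities as though they were products. Such a product takes two inefficient priming events, whereas a strand copied from Tol2 needs only one. I can probably keep that advantage as long as I offer very few chances to prime.

The number to fix first, then, is the permissive cycle count. I'll use two, at 58°C, after twenty linear cycles at 72°C. Each tube gets Taq, 35 ng DNA, 0.2 µM Tol2 primer and 0.4 µM of one degenerate primer. Then I'll dilute 25-fold into 0.4 µM tail primer for 26 two-step cycles.

I expect distinct bands to be real flanks. Still, the support comes from one maize transposon family, so I'll carry single-primer tubes through both rounds. If the degenerate primer alone makes bands, I'll drop to one permissive cycle before considering nesting. With identical tails at both ends, the products need cloning before I sequence them and look for Tol2 beyond the primer.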